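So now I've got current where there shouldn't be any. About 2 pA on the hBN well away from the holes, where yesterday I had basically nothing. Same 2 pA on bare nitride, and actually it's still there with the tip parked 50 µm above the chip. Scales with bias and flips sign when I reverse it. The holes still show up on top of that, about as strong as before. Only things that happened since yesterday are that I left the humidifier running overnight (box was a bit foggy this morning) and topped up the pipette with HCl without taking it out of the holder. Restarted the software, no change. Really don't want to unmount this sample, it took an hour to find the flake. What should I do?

This is almost certainly leakage across a damp or acid-contaminated surface, and you can probably fix it with the sample in place. A current that follows the bias with the tip 50 µm up is bypassing the meniscus, and the unchanged hole signals suggest the flake is fine. My first suspect is HCl on the holder from the top-up, kept wet by the humidity. Next is condensation on the headstage connector, cables or sample contact.

Save your stage coordinates and a camera image, turn off the humidifier and open the box. Leave the tip retracted and watch the current at fixed bias for 30 to 60 minutes, with gentle dry nitrogen on the connectors if available. If it disappears and stays away at normal humidity, it was condensation. If it persists or returns, suspect acid residue, which needs washing off.

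In that case, switch off the bias and amplifier, raise Z and remove only the holder, grounding yourself first. Take out the pipette and electrode, rinse the insulating parts with deionised water, then isopropanol if the plastic tolerates it (acrylic does not), and dry thoroughly. Refit with a fresh pipette, filled outside the holder. Expect a small tip offset, which your image and a coarse scan should resolve.

While the holder is off, test the bare headstage. If that is quiet, reconnect one part at a time until the leak returns, then clean or swap that part. If it leaks by itself, let it dry overnight with desiccant.

Resume when the retracted current is back to yesterday's level at both polarities and working humidity, with no fog. Today's maps are probably usable after subtracting the nitride background at the same bias, provided it was steady.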